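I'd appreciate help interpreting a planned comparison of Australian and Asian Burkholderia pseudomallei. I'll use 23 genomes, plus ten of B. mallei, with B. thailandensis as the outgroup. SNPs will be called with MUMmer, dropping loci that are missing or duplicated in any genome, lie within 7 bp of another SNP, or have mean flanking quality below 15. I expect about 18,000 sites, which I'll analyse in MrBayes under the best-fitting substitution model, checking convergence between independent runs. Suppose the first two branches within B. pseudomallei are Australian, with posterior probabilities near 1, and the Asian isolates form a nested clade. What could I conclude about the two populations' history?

If this analysis converged on the wrong history, I would look first at the root. An Australian origin depends on where B. thailandensis attaches, and its long branch can be misplaced with high posterior probability in every run. However, overturning the reading requires moving the root past both Australian branches to the Asian lineage or inside it. Swapping the first two branches changes nothing, so this is possible but less likely.

Recombination is the other concern, since B. pseudomallei exchanges DNA extensively. Your 7 bp filter misses most imported tracts, and MrBayes treats linked sites as independent, inflating support. That could readily scramble individual branches, but exchange is mostly within regions, so it is less likely to invent the geographic split. Check that the root survives masking recombinant tracts and resampling large genomic blocks.

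You could conclude that the tree supports an older Australian population from which the sampled Asian isolates descend, consistent with one founding lineage spreading into Asia. State that the direction depends on the root, and check for the greater Australian diversity it predicts. These 23 genomes cannot date the move, establish its route, or exclude other introductions and unsampled source populations.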